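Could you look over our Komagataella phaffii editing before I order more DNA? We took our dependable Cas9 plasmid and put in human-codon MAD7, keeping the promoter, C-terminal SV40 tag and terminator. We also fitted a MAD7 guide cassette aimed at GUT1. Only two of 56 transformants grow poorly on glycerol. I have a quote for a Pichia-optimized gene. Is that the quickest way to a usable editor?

Change the nuclear localization signal first. SV40 serves Cas9 well, but with MAD7 in this yeast it can cost tenfold or more in disruption.

1. Replace it with one C-terminal signal from the host's Set7 protein.
2. Build both versions with several human-codon genes if possible, because signal and coding sequence interact.
3. Keeping the guide constant, score 40–70 random transformants per construct on glycerol, and record transformant yield.
4. Check the winner at other loci, since the evidence for Set7 is narrow.

Hold the order, because host optimization can abolish editing and leave few transformants.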